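A hasty reader of a plasmid map would dismiss vitamin B12 uptake genes as useless in a strain without the polymerase that their promoter requires. They can nevertheless help load an enzyme with the vitamin, possibly because many plasmid copies each yield a little background transcription.

An antibody stripped of its sugars is just as easily written off. Though inactive in cell-line tests, it can drive killing by primary immune cells, perhaps through many weak contacts or traces of intact antibody. Both supposed blanks retain enough function to matter.

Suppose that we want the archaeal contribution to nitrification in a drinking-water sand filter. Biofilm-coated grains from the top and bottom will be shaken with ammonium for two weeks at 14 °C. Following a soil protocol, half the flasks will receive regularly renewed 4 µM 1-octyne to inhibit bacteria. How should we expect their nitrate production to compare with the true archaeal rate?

The supposed blank here is the treated bacterial population, and, as with the antibody, its reputation for silence comes from another setting. Any activity it retains will be added to the archaeal rate. The reading may therefore be high, and by different amounts at the two depths, suggesting a layering that does not exist.

In stream sediment, renewed octyne at this dose can leave bacteria substantially active. Since the cause is unknown, the same failure in filter sand is a suspicion to be checked. Add acetylene and no-ammonium flasks, and measure both groups' amoA marker genes at the outset and finish of every treatment. Rising bacterial counts and nitrate under octyne would reveal incomplete inhibition. If they appear, model the treatments jointly, estimating inhibition separately for top and bottom sand before dividing up the activity.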